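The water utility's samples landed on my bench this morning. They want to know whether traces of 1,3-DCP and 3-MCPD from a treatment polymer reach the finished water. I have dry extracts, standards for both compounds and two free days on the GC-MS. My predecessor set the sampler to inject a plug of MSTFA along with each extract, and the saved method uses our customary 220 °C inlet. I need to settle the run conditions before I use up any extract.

The liner is my reaction vessel, and MSTFA boils near 130 °C, so 220 °C probably drives it off early. I will try 100 °C instead, accepting that over half the possible signal may still be missing. If the inlet can ramp, starting at 60 °C and climbing 2 °C/s to 250 °C, splitless for 120 seconds, should give roughly half or more. Other labs have had mixed success, so I will first inject standards four times each at temperatures above and below 100 °C, judging by the weaker compound's raw area and scatter.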